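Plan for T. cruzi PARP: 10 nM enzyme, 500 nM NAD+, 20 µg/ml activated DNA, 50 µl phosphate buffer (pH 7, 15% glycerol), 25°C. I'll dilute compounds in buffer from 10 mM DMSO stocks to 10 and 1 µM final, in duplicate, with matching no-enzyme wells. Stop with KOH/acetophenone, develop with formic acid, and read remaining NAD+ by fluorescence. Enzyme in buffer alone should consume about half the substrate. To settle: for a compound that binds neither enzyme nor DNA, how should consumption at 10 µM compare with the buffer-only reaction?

If this screen gave me false hits despite good-looking controls, where would I look? The no-enzyme wells can't reveal anything that acts on the enzyme, and the buffer-only reaction contains no DMSO, so inhibition by the solvent would be credited to the compound.

How much solvent is there, though? Going from 10 mM to 10 µM is a thousandfold dilution, leaving 0.1% DMSO, or about 14 mM, and the 1 µM wells contain a tenth of that. DMSO can inhibit PARP enzymes, but substantial effects generally need percent levels. To move consumption from 50% to even 40%, it would have to remove roughly a quarter of the activity. That would be unusual sensitivity at 0.1%, and nothing here points to it. I also wouldn't expect so little solvent to destabilise a protein in 15% glycerol.

Could the compound distort the readout instead? Fluorescence would look like leftover NAD+, and quenching would look like extra consumption. However, the matching no-enzyme wells undergo the same alkali and acid treatment with the same compound, so either effect would show up against the compound-free no-enzyme wells. That failure wouldn't stay hidden.

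I therefore expect a compound that binds neither enzyme nor DNA to give essentially the same consumption as buffer alone. About half the NAD+ should be used, leaving roughly 250 nM, judged against its own no-enzyme wells. A 0.1% DMSO reaction would be a cheap confirmation, but I wouldn't expect it to change the baseline.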